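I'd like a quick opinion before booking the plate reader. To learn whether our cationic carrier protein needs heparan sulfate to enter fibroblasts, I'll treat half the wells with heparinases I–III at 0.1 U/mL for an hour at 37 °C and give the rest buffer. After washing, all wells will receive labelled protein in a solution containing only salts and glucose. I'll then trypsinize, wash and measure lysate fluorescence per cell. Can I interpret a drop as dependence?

The usual reading takes lower uptake as dependence and no drop as independence, and it goes wrong when it rests on a single dose of soluble heparin. Small amounts of long-chain heparin boost one cationic protein's signal up to fivefold in CHO cells at 37 °C, though large amounts block it. Small amounts inhibit another cationic peptide. Competition experiments therefore need a range of doses, whatever the protein-to-heparin ratio.

Your uptake solution contains only protein, salts and glucose, and the wash removes the enzymes and released sugar fragments. There is no added polysaccharide to push the signal either way. You are already making the direct comparison on which a conclusion about heparan sulfate should rest, so a heparin titration is unnecessary.

Keep protein concentration, incubation time and trypsin treatment identical between groups. Subtract the background from cells given no protein, normalize to cell number, and repeat on independent cultures as you normally would. Book the reader, and report a reproducible drop as heparan sulfate dependence.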